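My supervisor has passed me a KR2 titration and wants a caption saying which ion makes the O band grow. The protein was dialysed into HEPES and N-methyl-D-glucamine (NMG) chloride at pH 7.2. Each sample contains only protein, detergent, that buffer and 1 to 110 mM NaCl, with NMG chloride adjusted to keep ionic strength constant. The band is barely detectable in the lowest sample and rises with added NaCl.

I would hesitate if KCl had balanced the salt, since KR2 weakly transports potassium and gains a little O from it that can be mistaken for a sodium signal. These samples contain no potassium, however, and NMG is not pumped. Ionic strength and pH are fixed, so the straightforward reading stands.

I will plot amplitude against sodium and write, "The O signal increases with sodium concentration at pH 7.2." Other laboratories' findings vary, so I will check the trend across the replicate traces, as anyone using another preparation should.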